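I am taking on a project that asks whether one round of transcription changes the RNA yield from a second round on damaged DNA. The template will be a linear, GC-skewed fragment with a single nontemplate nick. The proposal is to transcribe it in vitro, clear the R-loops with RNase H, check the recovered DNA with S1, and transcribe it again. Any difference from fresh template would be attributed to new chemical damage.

That attribution assumes I recover ordinary duplex. Yet nicked SNRPN DNA retains forks and blobs after T7 transcription and RNase H, while its unnicked counterpart loses them. If, as seems likely, those forks are displaced strand folded on itself, our flap could also stay out of the helix without any new chemical damage. I need to check the template before interpreting yields.

First I will confirm efficient nicking and find an S1 concentration that barely affects nicked DNA before transcription. Then I will prepare transcribed and untranscribed batches of both nicked and intact template. Each will be split four ways, for no nuclease, RNase H only, S1 only and the two together.

The signature to watch for is strong breakage confined to the nicked, transcribed double digest. The hybrid guards the template strand, so RNase H opens it to S1. With the nick n bases from the upstream end of a molecule of length L, I expect a tight band at n and diffuse products near L − n − h, taking hybrid length h as something like 100–200 nucleotides. I will choose ends that keep those sizes apart.

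That pattern would not demonstrate folding, since I would also get it if S1 degraded the flap. To get closer to our recovery procedure, I will give RNase H a range of head starts before S1. If breakage needs simultaneous digestion, finishing RNase H first is the version of the quality check to try.

I also need the S9.6 supershift to disappear, so that leftover hybrid is excluded. Vanishing bisulfite footprints would not establish duplex recovery, so I will look for surviving structures by atomic force microscopy.

Unless those checks support reannealing, I will label the recovered template as hybrid-free and will not attribute a change in yield to chemical damage.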